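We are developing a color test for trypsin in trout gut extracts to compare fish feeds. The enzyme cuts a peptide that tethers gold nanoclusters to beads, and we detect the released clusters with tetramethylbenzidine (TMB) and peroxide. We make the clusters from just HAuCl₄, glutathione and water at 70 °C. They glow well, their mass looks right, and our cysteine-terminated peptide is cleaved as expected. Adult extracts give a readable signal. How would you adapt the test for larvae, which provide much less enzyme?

Your ingredient list contains no base, which means the clusters are growing at about pH 2. That suits luminescence, but clusters grown near pH 10 oxidize TMB around 30 times faster. Mass and ligand content hardly differ, and the reason for the extra activity is unsettled. Pooling larvae would give you more enzyme while leaving each released cluster just as slow, so change the synthesis first.

1. Combine 14.72 mL water and 2.00 mL fresh 20 mM HAuCl₄. Quickly add 3.00 mL of 20 mM reduced glutathione.
2. While the mixture is still unheated, add 280 µL of 1 M NaOH. Measure the pH and bring it to about 10. Prepare a small parallel batch without base as your reference.
3. Hold both at 70 °C and 500 rpm for 24 hours. Do not use borohydride or ethanol, which yield poorer catalysts.
4. Reserve some of each for a rate check. Add your peptide to the remaining crude clusters at about 0.5 mM and continue at 70 °C for 12 hours.
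5. Wash all portions into phosphate-buffered saline three times on 10 kDa filters (5,000 × g, 15 minutes), then pass them through 0.22 µm filters.
6. Compare the reserved portions at matched gold concentration in TMB with 1 M peroxide at about pH 3. Subtract the cluster-free slope from each initial slope at 652 nm, diluting if traces curve early. If the advantage is slight, verify the synthesis pH and screen NaOH doses.
7. Load the beads and digest under your usual trypsin conditions. Develop the released clusters at pH 3, since the color reaction still needs acid.

Plan on a severalfold signal gain in the finished sensor, smaller than the gain for free clusters. The evidence is narrow and may not carry over fully to gut extracts, so test both sensors on diluted adult extract before using larvae.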